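Dear student,

Does a signal always belong to the spot where it appears? Cell biologists print gene-delivery vectors as tiny dried islands, so that cells landing on each receive one construct. Rinsing can put constructs on the wrong islands, possibly by washing vector or loose cells sideways. A map of deposits is trustworthy only while they stay put, which brings me to your plan.

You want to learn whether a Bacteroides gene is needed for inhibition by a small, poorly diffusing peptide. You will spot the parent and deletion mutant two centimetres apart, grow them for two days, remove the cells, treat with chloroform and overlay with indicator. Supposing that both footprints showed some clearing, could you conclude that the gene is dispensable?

You too will be flooding neighbouring sites and then reading them by address. Your footprints are the islands, the parent's peptide is the vector, and the overlay is the rinse. An inactive mutant could borrow its parent's activity, and you would dismiss the right gene.

So you could not. Such peptides can give real inhibition in streaks and isolated patches far from their source, probably carried by the molten agar. Unlike a rinse, your pour can't simply be omitted. Mark the footprints, note the pouring direction, and treat overlapping clearing as unresolved. Then test parent, mutant and complemented mutant on separate plates, with a producer-free control. If the gene matters, deletion should reduce inhibition and complementation should restore it.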